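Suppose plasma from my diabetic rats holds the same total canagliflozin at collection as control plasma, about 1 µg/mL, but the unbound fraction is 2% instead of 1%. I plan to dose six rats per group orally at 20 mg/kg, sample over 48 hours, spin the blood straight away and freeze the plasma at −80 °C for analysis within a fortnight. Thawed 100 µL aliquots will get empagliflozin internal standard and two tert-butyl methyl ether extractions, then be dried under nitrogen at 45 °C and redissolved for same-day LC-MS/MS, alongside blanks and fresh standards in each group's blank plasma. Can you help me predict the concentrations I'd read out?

My first question is whether the difference in binding could change how much drug reaches the ether. The bound fraction is 99% in controls and 98% in diabetic rats, but that binding is reversible. As ether removes free canagliflozin and disturbs the proteins, more drug dissociates, so two extractions sample the total pool. Doubling the free fraction could improve recovery somewhat if extraction were incomplete, but standards made in each group's own blank plasma would share that improvement.

What else differs? Diabetic plasma may carry more lipid, which could enter the extract and suppress ionization. I wouldn't assume empagliflozin corrects this fully, because it can elute at a different time from canagliflozin. However, the matched standards also experience the group's typical suppression. That leaves differences between individual rats and the blank pool, which I would expect to add modest scatter, far short of a twofold shift.

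Dosed samples also contain metabolites that the standards lack, so any conversion back to parent would not cancel. Canagliflozin's glucuronides are ether-linked, though, and are much more stable than acyl glucuronides. They should largely stay in the aqueous layer, and neither a fortnight at −80 °C nor brief drying at 45 °C should release appreciable parent drug.

I therefore expect readings of about 1 µg/mL in both groups, a ratio near one, within ordinary assay error of roughly 10–15%. The unbound concentrations would be about 20 ng/mL in diabetic rats and 10 ng/mL in controls, but this assay will not show that difference. Other samples across the 48 hours will likewise report whatever total concentration is present at that time. To compare free exposure, I would add a separate binding measurement, such as equilibrium dialysis.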